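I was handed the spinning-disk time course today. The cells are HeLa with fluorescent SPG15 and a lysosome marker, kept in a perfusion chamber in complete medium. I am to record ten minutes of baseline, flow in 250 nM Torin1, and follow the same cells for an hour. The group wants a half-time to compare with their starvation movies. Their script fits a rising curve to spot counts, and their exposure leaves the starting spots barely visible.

I should expect a falling curve. Starvation frees lysosomes of mTORC1, but Torin1 parks it there, where it might displace SPG15. That mechanism is unsettled, yet my starting spots should largely vanish within the hour. I therefore need enough exposure to see them clearly before the drug arrives, and a fit that allows a decline below baseline. A vehicle movie will separate loss from bleaching, and I will fix the chamber afterwards to check that mTOR stayed punctate. I will label any such half-time as release.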